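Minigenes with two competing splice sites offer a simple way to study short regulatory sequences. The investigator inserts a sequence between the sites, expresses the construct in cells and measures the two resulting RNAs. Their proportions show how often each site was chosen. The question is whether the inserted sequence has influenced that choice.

The customary comparison uses one published neutral insert, which may itself be active. Inserts selected for lacking exonic enhancers and silencers can still carry intronic elements, which in this position usually suppress the intron-proximal site. An equally strong suppressor then appears to do nothing.

Screen controls and their junctions against conserved intronic motifs too. Because screening misses some activity, transfect six to nine unrelated, length-matched controls in triplicate and calculate distal / (distal + proximal). Reclassify and report those showing both a motif and its predicted shift. Judge candidates against the average and spread of the rest.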